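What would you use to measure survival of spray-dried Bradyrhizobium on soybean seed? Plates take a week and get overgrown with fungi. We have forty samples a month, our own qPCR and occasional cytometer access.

I'd keep plate counts as the reference and fix the fungi. Drying can leave cells with intact membranes that can't grow or nodulate, so dye methods tend to overestimate survival.

Shake 100 seeds in 100 mL of saline with 0.01% Tween 80 for 15 to 20 minutes. Plate dilutions on Congo red yeast mannitol agar with 100 µg/mL cycloheximide, added after autoclaving. Vancomycin at 1 µg/mL helps if Bacillus intrudes. Check that your strain recovers equally well with and without the additives, and count after 7 to 10 days at 28°C. Drop plating keeps forty samples manageable.

If the wait holds up decisions, add PMA-qPCR with strain or species specific primers. Pellet and wash the cells first, since coatings block light, then start with 25 µM dye, 10 minutes dark and 15 minutes light. Include no-dye and heat-killed controls in seed wash, and calibrate against plates using both fresh and aged seed.

I'd save cytometry for the powder, where there's no seed debris. For hopelessly contaminated lots, a plant infection MPN works, but takes about four weeks.

Report counts per seed against a sample taken straight after coating, and keep rehydration time and temperature fixed, because they affect recovery.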